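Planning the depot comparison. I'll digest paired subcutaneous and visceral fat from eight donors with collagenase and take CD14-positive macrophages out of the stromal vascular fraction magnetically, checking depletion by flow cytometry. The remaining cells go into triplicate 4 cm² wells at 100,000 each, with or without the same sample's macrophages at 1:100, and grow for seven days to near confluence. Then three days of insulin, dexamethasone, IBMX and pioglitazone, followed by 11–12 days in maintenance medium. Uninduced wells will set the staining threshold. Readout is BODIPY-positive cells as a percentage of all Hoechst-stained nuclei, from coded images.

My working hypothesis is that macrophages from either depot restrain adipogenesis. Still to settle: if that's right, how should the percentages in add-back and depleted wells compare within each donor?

The induction cocktail drives competent precursors to accumulate lipid, and scoring BODIPY-positive cells against all nuclei measures the fraction that did so. At 1:100, each add-back well receives about 1,000 macrophages, which divide little, so their own nuclei would lower a reading of 40% only to roughly 39.6%.

Could the macrophages change precursor growth enough to mimic an effect on differentiation? They would have to leave the wells at substantially different densities at induction. Both arms start at 25,000 cells per cm² and have a week to approach confluence, where growth slows and modest differences narrow. The readout is also already normalised to cell number, so growth is unlikely to decide the comparison.

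If the hypothesis is right, add-back wells should show a lower percentage of BODIPY-positive cells than the same donor's depleted wells, in both subcutaneous and visceral cultures. Baselines may differ considerably between donors and depots, so I'll average the triplicates and analyse eight paired differences for each depot. The suppression need not be equal in the two.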